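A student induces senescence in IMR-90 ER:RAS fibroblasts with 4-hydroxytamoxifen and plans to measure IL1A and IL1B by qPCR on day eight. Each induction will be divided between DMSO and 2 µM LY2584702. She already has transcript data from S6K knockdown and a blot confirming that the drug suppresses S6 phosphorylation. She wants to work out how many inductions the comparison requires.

These transcripts do not follow phospho-S6. Depleting either S6 kinase lowers them with little change in phosphorylation, while LY2584702 suppresses phosphorylation and lowers them only slightly. The expected reduction r must therefore describe the drug, and 20% is a reasonable guess pending a pilot.

Treatment leaves a fraction 1 − r of the template. Each cycle doubles it, so detection comes δ = −log2(1 − r) cycles later, here 0.32. With paired differences of standard deviation s, 80% power at two-sided α = 0.025 requires about 9.5(s/δ)² + 3 inductions. Assuming a halving instead would shrink the first term nearly tenfold.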